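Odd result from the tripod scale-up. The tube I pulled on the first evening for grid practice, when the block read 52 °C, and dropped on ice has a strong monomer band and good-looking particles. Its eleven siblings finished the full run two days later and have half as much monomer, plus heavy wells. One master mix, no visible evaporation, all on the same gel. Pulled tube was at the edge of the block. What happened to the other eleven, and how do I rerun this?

Most likely your tripods had already folded by 52 °C, and the other eleven aggregated during the two further days of cooling. Even complex origami can fold in a few hours within a narrow window, sometimes above 60 °C. Long warm spells afterwards probably let exposed helix ends, single-stranded regions and leftover staples link particles together, which fits monomer being lost to the wells. The pulled tube skipped that stage.

The other candidate is position. An edge well can run slightly off the displayed temperature, so that tube may have had a better fold. Heat damage is much less likely at these temperatures, and would tend to give a downward smear.

I'd rerun on a small scale first, keeping the same tubes, fill volume and concentrations:

1. Put pairs of tubes in edge and centre positions and run the same programme.
2. Pull edge and centre pairs at about 58, 55, 52 and 46 °C, icing them exactly as before, and let one pair finish.
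3. Run them on one gel with the original good sample. If both 52 °C tubes are good and the later ones worsen, the tail of the ramp is responsible. If the edge wins at every stage, it's position, so screen holds from 52 to 65 °C in central wells.
4. Check the best sample by TEM, counting complete tripods, since a strong band can hide an unfinished arm.
5. Scale up by adding tubes, stopping at the best point and cooling quickly to 4 °C.

To locate the window directly, follow light scattering in a temperature-controlled fluorometer, with excitation and emission both at 350 nm, cooling from 67 °C in 1 °C steps of 30 minutes. Programme only the steps with large rises after denaturing, holding each long enough to plateau.

If material is urgent and reagents are plentiful, just run the batch to 52 °C and ice it, which takes only a day. Should aggregation persist, lower the MgCl2 by 2 to 4 mM or add poly-T overhangs at the arm tips.

Keep the eleven. Dilute an aliquot to about 5 mM MgCl2 and warm it at 40 °C for an hour, which may release stacked particles. Failing that, try reheating one to 67 °C and repeating the shortened run, or gel purify the remaining monomer.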